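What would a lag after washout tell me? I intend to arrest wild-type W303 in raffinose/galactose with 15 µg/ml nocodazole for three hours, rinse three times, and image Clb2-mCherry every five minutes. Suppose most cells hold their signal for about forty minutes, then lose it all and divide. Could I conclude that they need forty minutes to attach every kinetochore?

Best answer: No, because you would be inferring that a job had finished from the fact that a pause had ended. A brake that loosens as repairs advance produces a lag even if it lets go too soon. In your cells, checkpoint inhibition probably weakens with each attachment until a fluctuation can trigger APC/C. Forty minutes could therefore understate the time needed, and some cells might never attach everything.

With this arrest and washout, expect some 60% of fully degrading cells to begin with Mad2 still localized. They slip even without the drug, and neither the lag nor division rules that out.

Call your measurement "onset of Clb2 degradation (APC/C activation)", and state that attachment is unknown and slippage may predominate. To say more, record Mad2-GFP in the same cells from G1, and classify each by whether its Mad2 focus persists at that onset.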